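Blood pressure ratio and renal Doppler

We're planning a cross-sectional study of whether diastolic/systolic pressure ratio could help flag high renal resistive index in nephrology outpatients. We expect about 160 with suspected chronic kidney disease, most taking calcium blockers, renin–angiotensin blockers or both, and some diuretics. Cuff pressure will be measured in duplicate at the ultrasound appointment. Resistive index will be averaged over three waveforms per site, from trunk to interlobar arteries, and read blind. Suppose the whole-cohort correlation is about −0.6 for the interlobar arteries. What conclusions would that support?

I'd expect a negative correlation on physical grounds. Resistive index is one minus the diastolic/systolic velocity ratio, and a more pulsatile pressure drives a more pulsatile flow. The instruments are independent, so this isn't shared arithmetic.

Could the drugs have produced it? They affect both pressure and renal vascular tone, but to generate −0.6 they would have to separate patients widely on both measures. Their usual effects on resistive index are a few hundredths, roughly, against a clinic range of perhaps 0.55 to 0.85, and lowering both pressures changes their ratio only modestly. I'd adjust for drug class, expecting little movement. Treated patients are also the people I'd want to flag.

Age and arterial stiffness probably explain more of the association. That limits any claim about intrinsic kidney damage, but a marker can work through a shared cause.

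I'd conclude that a lower pressure ratio is moderately strongly associated with higher interlobar resistive index in this population, accounting for about 36% of its variance, with a rough 95% interval for the correlation of −0.49 to −0.69. That supports it as a candidate flag, though not a replacement for Doppler. Next I'd estimate sensitivity and specificity at a prespecified index, such as 0.70, compare it with age and pulse pressure, and validate the cutoff elsewhere.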